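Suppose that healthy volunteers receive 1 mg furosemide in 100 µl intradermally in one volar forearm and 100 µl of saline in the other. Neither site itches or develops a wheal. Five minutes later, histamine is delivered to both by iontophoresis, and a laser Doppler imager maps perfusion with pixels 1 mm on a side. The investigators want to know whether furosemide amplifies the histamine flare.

The analysis follows from what makes a pixel count as flare. The imager registers increased perfusion whatever its cause. An injection may excite nociceptors too weakly to be felt, or its contents may relax vessels directly, so pixels can cross threshold without any itch or wheal.

Call the saline injection's area B, furosemide's additional area F, histamine's contribution H, and any true amplification X. As a first approximation, four conditions are possible.

- Saline alone gives A₁ = B.
- Furosemide alone gives A₂ = B + F.
- Saline followed by histamine gives A₃ = B + H.
- Furosemide followed by histamine gives A₄ = B + F + H + X.

The planned comparison is A₄ − A₃ = F + X. With B near 3 cm² and F near 3–4 cm², the treated arm can lead by several square centimetres when X is zero. Removing F requires the histamine-free conditions, giving X = (A₄ − A₃) − (A₂ − A₁).

To obtain these terms, proceed as follows.

1. Pair furosemide and saline on opposite arms without histamine, preferably adding a 0.1 mg dose. Log itch and wheal as distinct outcomes.
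2. Map roughly 25 cm² before injection and at one-minute intervals for ten minutes.
3. Take each site's pre-injection pixel mean plus two standard deviations as its threshold. Multiply the contiguous count above it around the injection by 0.01 cm².
4. Track A₂ − A₁ within subjects, confirm that it increases with dose, and base the sample size on its pilot variability.
5. Run all four conditions on the same clock and calculate X for each subject.

The derivation assumes that areas add, which overlapping flares may not do. It also leaves the cause of F open, since saline does not match the drug solution's alkalinity. The rough sizes apply only to injected healthy forearm skin, and results elsewhere are mixed, so test them in your own volunteers.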